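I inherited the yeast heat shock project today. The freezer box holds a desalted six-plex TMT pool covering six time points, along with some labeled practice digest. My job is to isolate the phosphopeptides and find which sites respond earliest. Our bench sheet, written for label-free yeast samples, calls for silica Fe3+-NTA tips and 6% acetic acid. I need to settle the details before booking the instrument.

Phosphopeptides carrying TMT can slip past Fe3+-NTA, and TiO2 too, in buffers that suit untagged ones, even though the phosphate is untouched. So I cannot trust the bench sheet here. My time courses would not warn me either, since all six time points would be lost together.

I will make 250 µL of glacial acetic acid up to 50 mL with water, giving 0.5% at about pH 3, and use that to equilibrate and load. The harsh wash, 1% trifluoroacetic acid in 80% acetonitrile, comes after binding. Then I will rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate and desalt.

Support for this recipe comes from human material, so my practice digest goes first, half in each loading buffer. I will compare phosphopeptide counts, specificity and shared precursor areas. I will also dry and desalt the flow-through and washes, then enrich them again in the mild buffer. With first and second eluate areas E and F, recovery is roughly E/(E+F). Anything that never binds makes that figure too generous.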